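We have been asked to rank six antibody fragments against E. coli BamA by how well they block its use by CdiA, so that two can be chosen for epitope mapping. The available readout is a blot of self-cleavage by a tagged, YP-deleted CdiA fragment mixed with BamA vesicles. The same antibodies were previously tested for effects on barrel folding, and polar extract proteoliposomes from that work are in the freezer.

**Membranes.** We will make fresh DMPC proteoliposomes. Ranking blockers requires a strong uninhibited signal, and polar extract should yield no cleavage with or without antibody. Its suitability for folding does not carry over, because CdiA seems to insert itself after docking.

**Preparation.** BamA will be reconstituted at about 600 lipids per protein by detergent dilution, pelleting and brief sonication, with empty liposomes made in parallel. After antibody preincubation, about 2.5 µM BamA will receive 1 µM CdiA freshly diluted from urea. Reactions will be sampled over four hours at a steady 25 °C.

**Acceptance.** With F = cleaved/(cleaved + uncleaved), we expect antibody-free values around 0.7 or above and empty-liposome values near 0.1. A receptor-binding mutant should approach the latter. We will rank nothing until that gap is evident, since expectations come from a single CdiA fragment.

**Ranking.** At matched antibody concentrations and times, inhibition will be (F without antibody − F with antibody)/(F without antibody − F empty). The two strongest reproducible blockers will go forward, with conclusions limited to membranes without lipopolysaccharide.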